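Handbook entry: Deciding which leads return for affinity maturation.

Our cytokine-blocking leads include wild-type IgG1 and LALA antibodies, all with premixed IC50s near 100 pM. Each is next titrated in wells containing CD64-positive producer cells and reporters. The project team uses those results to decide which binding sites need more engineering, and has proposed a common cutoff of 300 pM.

1. **Set expectations by Fc.** Allow about 100 pM for wild type and 500-2,000 pM for LALA. Continuous secretion beside reporters appears harder to neutralize, and CD64 anchoring only restores wild type to baseline.
2. **Titrate from 200 nM and divide each IC50 by its premixed value.** A tenfold LALA shift is unsurprising, so the common cutoff would condemn sound binding sites.
3. **Compare leads on the same Fc before ordering maturation.** These ranges have thin support, and swapping shows whether the weakness follows the Fc or the binding site.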